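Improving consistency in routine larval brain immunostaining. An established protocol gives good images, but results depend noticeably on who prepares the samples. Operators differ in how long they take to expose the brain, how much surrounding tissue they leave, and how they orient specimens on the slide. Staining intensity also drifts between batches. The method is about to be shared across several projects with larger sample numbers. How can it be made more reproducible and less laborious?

Try eliminating the dissection, since it probably contributes most of the variation and labour. For zebrafish aged three days or more, fix in 2% trichloroacetic acid overnight at 4°C, wash, and rock in 1 mg/ml collagenase until they start disintegrating (10 to 20 minutes). Wash and swirl gently to release brains in bulk. GFP and acetylated tubulin immunostain well, but native fluorescence, bright-field detail and some antigens suffer. Yield is uncertain, so count intact brains in a pilot.

Compare this with your current method and with intact paraformaldehyde-fixed siblings given heat retrieval (150 mM Tris-HCl, pH 9, 70°C, 15 minutes) and 0.05% trypsin-EDTA (45 minutes on ice). If both alternatives stain poorly, keep dissecting, but to a photographed endpoint.

- Standardise age, fixation time and larvae per tube, and aliquot single antibody lots.
- Process specimens in mesh baskets in multiwell plates, so that all change solutions together.
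- Mount in agarose wells cast from one mould for repeatable orientation.
- Include larvae from a reference pool in every run, and keep imaging settings constant to expose drift.

Before rollout, have two operators process a split clutch and score it blind. Thereafter, spread experimental groups across operators and batches.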